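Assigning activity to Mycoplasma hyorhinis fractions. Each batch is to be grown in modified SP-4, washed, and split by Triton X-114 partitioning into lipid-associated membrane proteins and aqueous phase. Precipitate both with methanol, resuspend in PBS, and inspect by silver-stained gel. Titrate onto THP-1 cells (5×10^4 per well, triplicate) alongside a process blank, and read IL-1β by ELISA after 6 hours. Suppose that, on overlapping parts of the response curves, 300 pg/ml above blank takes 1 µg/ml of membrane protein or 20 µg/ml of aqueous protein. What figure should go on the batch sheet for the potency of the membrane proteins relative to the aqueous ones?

Let's follow a THP-1 cell after dosing. Within minutes, lipoproteins engage TLR2 at its surface. Over the next few hours it makes pro-IL-1β, then processes and releases some of it. At six hours we collect the accumulated output, with the same timing for both fractions.

Might the cell be responding to mycoplasma DNA or RNA in the membrane preparation? Methanol can precipitate nucleic acids, and our process blank would not contain them. But they are highly hydrophilic and partition mainly into the aqueous phase. Any traces reaching the cell with the membrane proteins arrive without a transfection reagent, face nucleases, and must enter endosomes or the cytosol to be sensed. To distort our attribution, they would have to rival abundant lipoproteins that act directly at the surface at very low concentrations. That is unlikely.

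Could the cell instead be injured by residual Triton X-114 and leak IL-1β? That would take a membrane-damaging concentration, whereas methanol precipitation removes most detergent and dosing dilutes the remainder. The process blank also checks for reagent carryover. We have little reason to think we are measuring dying cells.

We are comparing equal responses where the curves overlap, so relative potency is the inverse ratio of the doses, 20 divided by 1. On the batch sheet we should record the membrane fraction as 20 times as potent as the aqueous fraction per µg of protein, measured at 300 pg/ml IL-1β above blank after six hours in THP-1 cells.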